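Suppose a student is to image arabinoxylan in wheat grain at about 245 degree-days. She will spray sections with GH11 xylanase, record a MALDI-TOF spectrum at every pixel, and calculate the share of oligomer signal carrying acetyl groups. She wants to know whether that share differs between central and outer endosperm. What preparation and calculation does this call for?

The quantity being mapped is acetylation, and that determines the digest. Xylanase cuts the arabinoxylan backbone while leaving acetyl esters on the fragments. Each acetyl adds 42 Da, so an oligomer of mass M produces a ladder at M, M + 42, M + 84 and onward. The acetylated share of its signal is therefore the summed intensity of the rungs above M, divided by that of all the rungs.

These ladders cause trouble when the target is ferulate. Isotopes of the rungs at m/z 743 and 875 coincide with feruloylated masses at 745 and 877. In young grain of one wheat cultivar, the faint peaks attributed to ferulate are discernible with added acetylxylan esterase but not with xylanase by itself.

Neither feruloylated mass enters this student's ratio. Her signal is the intense ladder itself, and an esterase would destroy the numerator. She should digest with xylanase alone as planned, calculate the ratio from the monoisotopic peaks at each pixel, and compare the two endosperm regions.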